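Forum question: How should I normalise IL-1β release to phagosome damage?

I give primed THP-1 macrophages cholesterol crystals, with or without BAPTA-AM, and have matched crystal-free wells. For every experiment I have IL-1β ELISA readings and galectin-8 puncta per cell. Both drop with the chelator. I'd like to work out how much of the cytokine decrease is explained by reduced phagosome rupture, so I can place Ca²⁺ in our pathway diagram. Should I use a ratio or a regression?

**Best answer:** Either would mislead until you establish that rupture fell. Galectin-8 can need local Ca²⁺ leakage to reach damaged membranes, so BAPTA-AM may empty that channel without protecting anything. Your model could then put Ca²⁺ upstream of rupture purely because the marker failed.

Rebuild the damage variable with galectin-3, which is still recruited in chelated cells. Stain both galectins and an organelle marker, add an equimolar EGTA-AM arm, and use a crystal dose that leaves galectin-3 clear but unsaturated. Detect galectin-3-positive compartments without reference to galectin-8. For each arm and experiment, subtract the crystal-free mean per cell from the crystal-treated mean. Plot IL-1β against that value, keeping experiments paired and galectin-8 out of the score.

If galectin-3 stays level or climbs, less extensive rupture is not a supported explanation for your cytokine drop. Small lesions could still differ, so measure release of preloaded dextran. Do that too if both galectins decline.

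The recruitment effect has not been established for crystals, so report how often galectin-3-positive compartments carry galectin-8 in each arm. Off-target chelator effects also remain possible, so draw your arrow tentatively.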